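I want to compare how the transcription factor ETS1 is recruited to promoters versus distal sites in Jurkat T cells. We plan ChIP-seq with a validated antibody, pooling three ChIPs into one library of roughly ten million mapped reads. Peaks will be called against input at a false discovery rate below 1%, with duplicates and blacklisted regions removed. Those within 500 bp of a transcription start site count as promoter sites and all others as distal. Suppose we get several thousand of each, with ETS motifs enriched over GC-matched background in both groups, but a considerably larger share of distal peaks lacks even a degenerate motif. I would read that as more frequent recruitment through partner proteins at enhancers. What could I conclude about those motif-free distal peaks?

Reading a missing motif as tethering works when the peak is already known to reflect occupancy by the protein. I need that to hold equally for both groups here.

A 1% false discovery rate sounds sufficient: with similar group sizes, even putting every false call in the distal set would explain only about 2% of it. But that rate concerns enrichment over input. Input never undergoes immunoprecipitation, so open chromatin that comes down nonspecifically can pass. Antibody validation and blacklisting don't exclude this, and pooling three ChIPs hides which peaks reproduce.

Would such errors fall evenly? Promoter windows cover around 1% of the genome, and I expect many strong ETS1 sites there. The distal class is everything else, enhancer or not, so it offers far more room for spurious calls. At ten million reads, it may also hold more peaks near the threshold. That alone could produce the motif deficit.

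Does motif enrichment in both groups rescue the reading? It suggests both contain real sites, but that evidence comes from the peaks with motifs and cannot vouch for those without. Short, degenerate ETS motifs also occur by chance at rates that depend on peak width and composition, so promoters could look more directly bound than they are.

Partner recruitment remains plausible, but I could conclude only that these are candidate distal sites with no recognizable ETS motif. Before interpreting them, I would require that they recur in independently sequenced biological replicates and lose signal after ETS1 depletion. I would then compare motif absence at matched peak strength and width, relative to each group's chance rate. A surviving distal excess would support partner recruitment as a hypothesis, but I would not claim it from the pooled library.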